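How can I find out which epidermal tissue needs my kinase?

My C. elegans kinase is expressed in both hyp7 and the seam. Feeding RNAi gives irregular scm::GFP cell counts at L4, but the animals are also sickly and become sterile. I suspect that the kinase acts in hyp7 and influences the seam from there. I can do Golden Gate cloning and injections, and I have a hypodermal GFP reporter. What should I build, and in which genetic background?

The usual approach is to assume that RNAi in hyp7 will also silence the seam, and to cross in a transport mutation first. That assumption can predict near-complete seam knockdown where none is visible. With the hairpin design below, start in your ordinary background and expect local silencing.

1. Choose dpy-7syn1, whose two altered GATA sites restrict it to the hypodermis. Native dpy-7 is weakly active in dividing seam cells, so it carries a plausible, though untested, risk of direct knockdown there. For a complementary seam construct, use the first intron of srf-3 with a minimal pes-10 promoter.
2. Order the parts as promoter, outron, sense fragment, intron spacer, antisense fragment and p10 3′UTR.
3. Amplify a few hundred base pairs of exon free of BpiI and Esp3I sites. Use a vector with one entry site per enzyme and non-palindromic overhangs, so that one Golden Gate reaction inserts the product in both orientations.
4. Test each driver with a GFP hairpin against both reporters, identifying carriers by a red co-marker.
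5. Choose an exposure for each tissue on non-carrier siblings and leave it fixed. Lengthening it to see faint hyp7 signal can saturate the seam.
6. Classify every animal's signal as absent, reduced or unchanged. Expect roughly half of carriers to lose the targeted signal and about another third to dim strongly.
7. Substitute your kinase fragment and compare carriers with non-carriers. Altered seam counts in healthy, fertile dpy-7syn1 carriers would support your idea.

Seam sparing has only limited qualitative support, so modest knockdown remains possible, and support for confinement of seam hairpins is indirect. Results elsewhere are mixed, with spread seen from neurons and the pharynx. Repeat the reporter check whenever you change promoter, array dose or stage. Should the neighboring tissue dim, test a sid-1 mutant. Restored fluorescence points to transport, and persistent silencing suggests a leaky promoter.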